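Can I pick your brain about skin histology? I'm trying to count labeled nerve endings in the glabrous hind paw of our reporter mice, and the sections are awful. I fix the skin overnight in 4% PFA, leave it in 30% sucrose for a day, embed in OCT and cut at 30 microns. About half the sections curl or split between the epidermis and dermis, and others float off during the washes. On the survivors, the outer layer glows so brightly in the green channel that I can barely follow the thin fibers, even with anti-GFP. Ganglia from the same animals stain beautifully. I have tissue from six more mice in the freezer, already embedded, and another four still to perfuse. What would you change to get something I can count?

My best bet is overfixation, which increases green autofluorescence, plus incomplete cryoprotection.

1. For the embedded tissue, detect GFP with a far-red secondary, such as Alexa 647, to escape most of the glow.
2. Try a warmer cryostat, around minus 20°C, with a fresh blade and the epidermis perpendicular to its edge. If splitting persists, thaw one block, return it to sucrose and re-embed.
3. Dry sections on Superfrost Plus slides for two hours and wash gently, or stain 50 micron sections free-floating.
4. For the remaining mice, postfix dissected skin flat for two to four hours at 4°C, then leave it in sucrose until it sinks, allowing 48 hours.

Pilot one block with a no-primary control. Count junction crossings per millimeter from confocal stacks, balancing groups across the two fixation protocols.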